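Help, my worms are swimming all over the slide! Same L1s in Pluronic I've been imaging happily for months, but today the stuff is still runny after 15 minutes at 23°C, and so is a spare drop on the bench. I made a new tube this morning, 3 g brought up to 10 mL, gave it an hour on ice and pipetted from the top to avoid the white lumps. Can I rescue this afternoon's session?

Yes, probably. Those white lumps are undissolved Pluronic, so the liquid you took from the top is too dilute to gel at 23°C. Your 30% recipe is fine, but F-127 usually needs overnight in the cold to dissolve. The runny bench drop confirms that the problem is the solution.

The quickest rescue is any of your old tube, or a labmate's stock. Otherwise, put the new tube in an ice-water slurry, crush the lumps with a chilled spatula, and stir or rock it cold. Avoid vortexing, and clear any foam with a brief cold spin. This may take a few hours and might not finish today. Don't heat it or add more powder, since both make the lumps harder to dissolve.

Once it's clear and evenly mixed, put a drop on a slide at room temperature. It should stop flowing within a few minutes. If it nearly sets, a stage at 25°C may tip it over, provided your experiment allows that. Add the L1s in as little buffer as possible, because even 2 µL in a 10 µL drop takes you down to 25%.

Meanwhile, make some 5 to 10% agarose pads so the session doesn't depend on that tube. Mount fresh L1s in about 0.5 µL of 0.1 µm polystyrene beads and lower the coverslip gently without sliding it. If drugs are acceptable, 1 to 5 mM levamisole on a 3% pad also works. Image controls the same way, since the mount can affect your readout.

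Leave the tube mixing at 4°C overnight and test it tomorrow. If it's fully dissolved and still won't set, check that the bottle says F-127 rather than F-68, and that the final volume is really 10 mL.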